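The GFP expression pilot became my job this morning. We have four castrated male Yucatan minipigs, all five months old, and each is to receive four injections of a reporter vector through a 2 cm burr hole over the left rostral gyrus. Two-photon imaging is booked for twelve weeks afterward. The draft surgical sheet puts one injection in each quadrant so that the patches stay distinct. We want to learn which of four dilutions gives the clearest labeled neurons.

Two of those quadrants are lateral, and I should expect them to be under bone by week twelve. At this age the skull thickens and remodels around a brain that grows little and tilts relative to it. Medial cortex stays in view. With the draft layout, two dilutions could look useless purely because of where I put them.

My main change is to move all four sites into the medial half and separate them from front to back. I will not rely on the center, whose fate is uncertain. The pattern is only qualitative, and I have no safe distance in millimeters.

Here is my revised sheet.

1. I place the hole so that our target lies medially, with objective clearance and a safe distance from the sagittal sinus and its veins.

2. I tilt the table 30–45 degrees head-up and have end-tidal CO2 lowered to 33–35 mmHg. With that extra room, I ease a flat, transparent PDMS disk 5–10 mm beneath the dural edges and glue it to the dura. This keeps healing dura from adhering to the cortex.

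3. I inject through the disk, map each dilution against the vessels and note its distance from the rim.

4. I line the hole with a rigid polypropylene ring to limit ingrowth, keeping it unattached so the disk can go in gently. Skin covers everything.

5. At reopening, I orient by the map and start imaging medially. If everything is cloudy, I look beneath the disk for new membrane, remove it and fit a fresh disk.

6. For any missing patch, I follow its vessels to the edge, remove bone laterally, resecure the disk and look for GFP. Only then can I say that a dilution failed.

7. I measure the rim distances again to set the offset for later pigs.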